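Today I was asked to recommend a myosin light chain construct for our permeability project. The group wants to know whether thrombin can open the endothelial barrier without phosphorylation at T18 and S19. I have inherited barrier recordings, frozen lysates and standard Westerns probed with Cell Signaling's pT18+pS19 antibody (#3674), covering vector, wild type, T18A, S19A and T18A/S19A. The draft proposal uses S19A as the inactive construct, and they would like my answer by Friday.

These bands arise when the antibody binds light chain whose phosphorylated forms all run together, so position tells me nothing about phosphate number. S19A keeps a usable T18, and #3674 recognizes that singly modified mutant after blotting. I should therefore find signal for wild type and S19A, and nothing for T18A or the double mutant.

That affects my recommendation. If I believed the label, I would call S19A doubly phosphorylated and might credit its barrier response to a form it cannot make. Nor can I call T18A inactive because its lane is blank, since S19 remains available.

I will thaw the lysates and run parallel Phos-tag blots for total light chain, pS19 and #3674, using vector to identify endogenous bands. I need to see S19A's signal at the one-phosphate level and no phospho-signal from the double mutant. This behavior is documented only in porcine aortic cells, so ours deserve the check. Staining or native lysates would not settle it, as both can make the antibody look perfectly selective.

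I will recommend T18A/S19A, because either single mutant can still support barrier disruption and could make phosphorylation look dispensable.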